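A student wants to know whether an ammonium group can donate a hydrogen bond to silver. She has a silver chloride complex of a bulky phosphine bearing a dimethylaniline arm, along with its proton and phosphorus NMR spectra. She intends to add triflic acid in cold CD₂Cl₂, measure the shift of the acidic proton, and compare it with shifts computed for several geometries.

**1. How should she prepare the sample for that comparison?**

She should use HCl. Triflic acid can strip out silver even at −70 °C, because AgCl precipitates and leaves a phosphonium salt. She would then be fitting geometries to the wrong compound. HBF₄ is untested but probably shares the risk. Chloride appears to bind silver and keep it on phosphorus in a soluble ammonium dichloroargentate zwitterion.

She should dissolve about 10 mg in CD₂Cl₂ and record references at −70 °C. With the tube in dry ice, she adds one equivalent of 4 M HCl in dioxane (0.25 µL per µmol), transfers it cold, and acquires at −70 °C. A little concentrated aqueous HCl also serves. Some starting complex may remain.

**2. How can she tell that nitrogen is protonated and silver is still attached?**

She should look for an N–H near 10 ppm, confirmed by ¹H–¹⁵N HSQC, and N-methyl protons about 1 ppm downfield of the reference. If the new ³¹P signal is featureless, she should warm to −60 °C and then −50 °C, going no higher because decomposition sets in.

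Bound silver gives a broad doublet roughly 10 ppm upfield, with Ag–P coupling reduced by about a quarter to around 500 Hz. Phosphonium has a similar P–H coupling, but proton decoupling collapses its ³¹P signal to a singlet. With a suitable probe, she can also step the ¹⁰⁹Ag decoupling frequency while watching ³¹P. A silver shift a few hundred ppm downfield supports the dichloride.

**3. What can she then conclude about hydrogen bonding?**

She must model the zwitterion, since this preparation does not supply the simple cation. A downfield N–H proves no contact with silver, because conformers donating to silver or chloride can have similar energies and be spectroscopically indistinguishable. The approach rests on one ligand and a computed assignment, so she must check her own coupling and temperature window.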